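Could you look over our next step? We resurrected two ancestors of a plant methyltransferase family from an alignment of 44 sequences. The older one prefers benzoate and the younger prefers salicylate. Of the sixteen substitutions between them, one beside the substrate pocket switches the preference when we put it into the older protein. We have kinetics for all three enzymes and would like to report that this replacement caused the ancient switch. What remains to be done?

You have shown that the replacement is sufficient. Now check whether it happened on that branch. With sparse sampling, later independent gains can be reconstructed as one ancient change, and a potent residue will pass your assay whenever it arose.

Put most of your effort into sampling. Collect every usable homolog, including transcriptome sequences, close outgroups and especially the early-branching members within each lineage. Re-estimate the tree and both ancestors, then list their differences afresh.

Map your site across the tree, check its posterior probabilities at both nodes, and count its origins. If early-branching descendants lack the residue while separate nested clades have it, suspect convergence. Reconstruct from progressively larger subsamples to see whether its placement settles. If the replacement needs multiple nucleotide changes, look for lineages with intermediate residues.

Then assay the revised candidates, singly and combined, in the revised older ancestor, and repeat the strongest in another reconstruction.

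Name a likely cause only if placement and effect both hold. Meanwhile, write: "This substitution suffices to switch preference in the reconstructed background; its timing depends on current sampling."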